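Bright spots appear when yeast with faulty lipid synthesis overproduce a tagged form of the protein α-synuclein. Soluble control proteins stay diffuse, so the spots seem special. But ordinary green fluorescent protein forms them too when given a membrane anchor, because these cells mishandle membrane-bound cargo generally.

Mast cells in marrow cultures mislead in another way. They pick up antibodies indiscriminately, probably through their granules, and against a control lacking those antibodies they resemble other blood lineages. In both cases the control leaves out too much, making a commonplace effect look specific.

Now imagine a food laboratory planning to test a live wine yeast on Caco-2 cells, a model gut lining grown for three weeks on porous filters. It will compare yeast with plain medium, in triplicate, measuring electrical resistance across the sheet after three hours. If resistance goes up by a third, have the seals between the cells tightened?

Once more, the control contains nothing comparable to the agent. The yeast corresponds to the protein or antibody, and resistance to the spots or stain: would any yeast produce it? As it turns out, both benign and harmful species raise resistance in these cultures for roughly six hours, possibly by blanketing the surface. They can do so even as the seals loosen, so damage could be advertised as a benefit.

The rise would not even show that the lining is intact. Resistance should be kept for cell-free preparations, such as filtered culture liquid. With yeast present, the laboratory should put the dye Lucifer Yellow above the sheet at 1 mg/mL and measure its arrival below, from the start and hourly for at least seven hours. Reliably less dye crossing than in controls would support tighter seals.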